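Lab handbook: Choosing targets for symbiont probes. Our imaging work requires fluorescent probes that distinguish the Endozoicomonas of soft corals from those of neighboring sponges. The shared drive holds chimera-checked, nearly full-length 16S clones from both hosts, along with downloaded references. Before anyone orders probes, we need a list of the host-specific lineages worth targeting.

1. Align clones and references of at least 1,400 bases with individual 16S copies from complete genomes. Find blocks that separate copies within strains and recur across strains. These define copy types, which a pooled tree can misrepresent as different symbionts.
2. Type every clone and reference, setting ambiguous ones aside. Otherwise, two probes might target one bacterium.
3. Keep the type best represented among references. You may lose about a third, so count losses per host and analyze other abundant types separately.
4. Realign with Hahella and Zooshikella as outgroups. Build maximum-likelihood and parsimony trees with 1,000 bootstraps each, plus a converged Bayesian tree. All three are needed because methods can still disagree on about two-thirds of splits.
5. Choose targets only from their strict consensus, favoring clades spanning several animals and sites. Expect specificity only to broad host groups.
6. Mark type and host on an unfiltered tree, since the error from pooling is unmeasured. A division between one strain's copies cannot justify separate symbiont probes.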